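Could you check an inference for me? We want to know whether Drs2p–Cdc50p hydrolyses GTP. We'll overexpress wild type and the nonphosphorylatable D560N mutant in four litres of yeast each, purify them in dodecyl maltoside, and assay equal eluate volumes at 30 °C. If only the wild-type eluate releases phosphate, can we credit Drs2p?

Your inference assumes that a mutation takes away just one thing. A protein's functions rest on shared parts, so others often go too, and the intended loss gets the blame. In fly neurons, prolonged silencing of one transmitter-release gene can also deplete its partners, possibly through joint regulation.

Here you mean to remove catalysis, but D560N also sharply lowers expression of both subunits, for unproven reasons. Any contaminant travelling with them will dwindle too, so you could assign its activity to Drs2p.

Use the dephosphorylation mutant E342Q, which is inactive but purifies at wild-type levels. Blot eluates from equal culture volumes to confirm that both subunits match wild type. Then assay with and without phosphatidylinositol-4-phosphate, keeping phosphatidylserine present, and credit Drs2p only with stimulated activity that E342Q lacks.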